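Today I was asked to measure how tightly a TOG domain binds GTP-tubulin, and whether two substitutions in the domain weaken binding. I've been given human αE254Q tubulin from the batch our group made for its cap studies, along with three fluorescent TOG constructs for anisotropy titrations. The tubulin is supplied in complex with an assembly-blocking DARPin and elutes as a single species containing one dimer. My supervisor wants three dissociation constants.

Do I need anything besides this tubulin? Pure αE254Q causes trouble when it builds a lattice meant to stand for the cap. Its small perturbation is probably amplified by repetition, producing fast, curved growth and too little expansion. For that purpose I would dilute it to about a fifth with αE254N and tune the growth rate.

My dimers, however, are held apart by the DARPin. There is no lattice to amplify anything, and residue 254 has no neighboring dimer to act on. Adding N would merely put two soluble species in the well. I'll use Q as supplied.

I'll hold each labeled TOG well below its expected dissociation constant and titrate the complex, keeping GTP and excess DARPin present throughout. A DARPin-only series will reveal any direct binding to the probe. Once readings settle, I'll fit r = r0 + Δr·C/(Kd + C), where r is anisotropy and C is complex concentration, switching to the quadratic equation if binding depletes it. After independent repeats, I'll report the three constants for DARPin-bound αE254Q dimers.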